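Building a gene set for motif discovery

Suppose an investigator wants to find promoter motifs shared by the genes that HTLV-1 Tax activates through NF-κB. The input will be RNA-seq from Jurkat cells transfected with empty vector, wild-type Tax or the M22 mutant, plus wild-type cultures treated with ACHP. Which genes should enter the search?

Most people would take the genes whose induction fails with both M22 and ACHP. However, NF-κB stabilizes Tax in these cells, and both conditions leave less Tax protein despite near-normal mRNA, as does dominant-negative IκBα. The overlap can thus include genes that merely need abundant Tax.

Because findings vary among laboratories, blot Tax from the cultures being sequenced. If it is reduced, a reasonable but untested fix is to sequence untreated cells given less wild-type plasmid. Search the genes induced substantially more in those cells than in blocked cells containing equal Tax protein.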